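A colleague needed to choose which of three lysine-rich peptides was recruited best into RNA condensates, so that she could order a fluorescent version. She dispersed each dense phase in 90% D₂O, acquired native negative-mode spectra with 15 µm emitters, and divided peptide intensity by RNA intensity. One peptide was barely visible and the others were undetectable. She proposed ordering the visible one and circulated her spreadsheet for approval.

The order should wait, because this ranking may reflect ionization. Deuterated water can nearly extinguish peptide anions, probably through sodium adduction, with little effect on RNA.

She should prepare otherwise identical H₂O samples and compare replicate signal-to-noise values in both polarities at fixed settings. Peptides that return in H₂O, chiefly in negative mode and with fewer adducts, were being suppressed. Emitters near 1 µm, ammonium acetate or in-source activation can restore some visibility, but no general correction factor exists. Since H₂O intensities are also biased, she should choose the peptide using quantitative NMR ratios.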